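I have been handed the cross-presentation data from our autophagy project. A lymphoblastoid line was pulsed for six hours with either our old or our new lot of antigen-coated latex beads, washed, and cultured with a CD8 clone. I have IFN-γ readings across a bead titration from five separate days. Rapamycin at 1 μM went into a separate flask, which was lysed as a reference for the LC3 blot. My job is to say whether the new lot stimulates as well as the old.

Seeing rapamycin beside a B-cell line and an IFN-γ readout makes me check where the drug went. When treated presenting cells go on to meet T cells, the response can fall despite washing, even with peptide that needs no processing. In that design I would expect a decrease and judge the bead result against a matched peptide arm.

Here, though, the only treated cells ended up as lysate. Neither the presenting cells in the coculture nor the clone ever met the drug, so it cannot have suppressed either lot's response. This is an ordinary comparison of two reagents, and there is no drug effect to correct for.

I will subtract the no-antigen background, plot both titration curves for each day, and estimate the bead dose giving a half-maximal response. If the curves have similar shapes and plateaus, I will calculate the log ratio of those doses within each day and report the mean with its confidence interval, counting days as replicates. If that interval sits within our usual acceptance limits, the new lot can go into use.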